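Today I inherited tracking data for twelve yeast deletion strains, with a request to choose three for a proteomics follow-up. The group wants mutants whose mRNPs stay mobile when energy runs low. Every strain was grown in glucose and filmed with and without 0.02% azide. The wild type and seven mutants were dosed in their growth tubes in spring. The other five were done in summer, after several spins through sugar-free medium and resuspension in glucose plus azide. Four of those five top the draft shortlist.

The summer strains were washed before they met the azide, and their wild-type reference was not. That alone could put them at the top. I would expect direct dosing to remove roughly two thirds of mRNP mobility, and dosing after a wash only about a third. An ordinary strain could look resistant. Weaker cytosolic acidification after washing is the likely cause, although that link is only correlative.

I cannot fix this with a conversion factor, because the gap's size is poorly established and may vary between strains. For now, I will rank only within each batch.

Before choosing, I will request all twelve mutants alongside wild type under one protocol: five sugar-free washes with one- to two-minute spins, then 30 minutes in 2% glucose with 0.02% azide. Untreated, starved and washed-then-refed controls will share the same medium pH. I will rank by 1 − K(treated)/K(untreated), where K is the effective diffusion coefficient. For the leaders, I want ATP, cytosolic pH and volume too, since a mutant that merely acidifies less could also stay mobile.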